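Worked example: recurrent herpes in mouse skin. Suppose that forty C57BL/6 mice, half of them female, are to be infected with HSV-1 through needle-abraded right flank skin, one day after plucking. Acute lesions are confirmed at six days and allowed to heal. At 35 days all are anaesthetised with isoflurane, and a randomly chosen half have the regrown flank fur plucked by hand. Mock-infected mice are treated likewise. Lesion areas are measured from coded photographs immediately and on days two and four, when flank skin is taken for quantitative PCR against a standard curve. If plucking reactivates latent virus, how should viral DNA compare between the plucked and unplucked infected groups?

After flank infection, HSV-1 travels along sensory nerves and becomes latent in the dorsal root ganglia. By 35 days the skin has healed and should contain little or no viral DNA. On reactivation, virus returns along the axons and replicates in the skin they supply, so skin PCR reports renewed replication without sampling the latent reservoir itself. Four days allows time for this transport and several rounds of growth.

Could leftover DNA from the first infection, or reactivation caused by anaesthesia and handling, mimic the effect? Both groups had the same infection and anaesthetic, and plucking was assigned at random. These sources could add background, but they would not systematically favour the plucked mice.

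The plucked infected group should therefore have more viral DNA, with a higher proportion of positive samples. Copy numbers will probably vary widely because not every mouse need reactivate. Unplucked infected mice should be mostly near or below the detection limit, and mock-infected mice should be negative, even if plucking irritates their skin.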